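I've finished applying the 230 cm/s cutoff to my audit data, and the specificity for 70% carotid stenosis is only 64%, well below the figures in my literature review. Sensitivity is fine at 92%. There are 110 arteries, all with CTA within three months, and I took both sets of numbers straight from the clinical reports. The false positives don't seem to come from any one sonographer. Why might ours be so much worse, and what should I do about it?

My best bet is verification bias. If patients mostly get CTA because their duplex looks abnormal, most true negatives never enter your audit, which lowers specificity and raises sensitivity, just as you found. Count all duplex scans over the same period and compare the proportions above and below 230 cm/s that went on to CTA. A large imbalance supports this.

Three other causes are worth checking:

- The cutoff tends to overcall. Many arteries with 50 to 69% stenosis exceed 230 cm/s, so a sample rich in moderate disease will do worse than one with many normal arteries. See whether your false positives cluster in that band. Within it, long lesions can give higher velocities for the same lumen area. This may not hold everywhere, so measure total lesion length on CTA and check whether false positives are longer than true negatives of similar severity.
- The CTA reports may be an inconsistent reference. Visual estimates, calcium and categories such as "moderate to severe" all move arteries across the boundary. Ask a radiologist, blinded to duplex, to remeasure by NASCET, identifying near-occlusions separately because the narrowed distal ICA understates their severity. Include all 110 if possible, as rereading only disagreements flatters the result.
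- Some velocities may be raised for other reasons. Look for contralateral occlusion or severe stenosis, stents and previous endarterectomy. Check stored images for angles above 60 degrees or poor cursor alignment, since a shared habit would affect every sonographer.

Start by plotting PSV against CTA stenosis, marking those special cases. Near misses suggest selection and the cutoff, while high velocities in mild disease need an image review. Add confidence intervals too: with 60 arteries below 70%, for example, your specificity would be uncertain by about 12 points either way, and somewhat more if patients contribute both sides.

Then test whether also requiring an ICA/CCA ratio above 4 or an EDV above 100 cm/s removes false positives at an acceptable cost in sensitivity. Report 64% as the specificity among patients referred for CTA, and compare it with studies selected the same way. I would only change the department's cutoff after confirming the new rule on fresh cases.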